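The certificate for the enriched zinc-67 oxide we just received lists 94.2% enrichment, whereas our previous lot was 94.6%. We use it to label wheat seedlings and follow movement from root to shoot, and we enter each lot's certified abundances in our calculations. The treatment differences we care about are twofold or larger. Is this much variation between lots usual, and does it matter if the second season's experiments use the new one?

Yes, a difference of 0.4 percentage points is ordinary between lots, and you can use the new one for the second season. It amounts to about 0.4% less zinc-67 per unit of zinc supplied, which is negligible beside twofold treatment effects and normal variation among seedlings. Because you enter each lot's certified abundances, your calculations already correct for it.

Only the usual housekeeping is needed when you switch:

1. Update the abundances of all five zinc isotopes, since the others shift slightly too, and use the new lot's atomic weight when converting mass to moles.
2. Make the stock as before and keep the total zinc concentration in the labeling solution the same. A small error in weighing or dissolving the oxide would matter more than the change in enrichment.
3. Record which lot went into each experiment, and keep an aliquot of each stock. Running a dilution with your ICP-MS samples is an easy way to confirm its concentration and isotope ratios.

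There is no need for a bridging experiment or for repeating anything from the first season. In the methods, simply give both enrichments and say that calculations used the certified values for each lot.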